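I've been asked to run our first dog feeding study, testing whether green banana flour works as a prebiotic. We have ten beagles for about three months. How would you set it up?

I'd run a two-period crossover so each dog is its own control. Feed everyone the control diet for two weeks, then randomize five dogs to each order, balanced for sex and weight. Two four-week periods separated by two weeks on control bring you to twelve weeks. Get ethical approval first, and exclude recent antibiotic or probiotic use.

Use one complete, low-fiber, starch-based food without added prebiotics. Add banana flour at about 5% of dry matter, against pregelatinized corn starch as the control, introducing both over five days. Mix them in cold at feeding, because cooking or extrusion destroys most of banana's resistant starch. Buy one lot and have its resistant starch assayed, as flours vary widely. Feed individually to maintain weight, record intake and stool scores daily, and weigh weekly.

Choose one primary outcome, such as fecal short-chain fatty acids, with pH, dry matter, ammonia and 16S microbiota as secondary. Sample on the last three days of the baseline, washout and each period, within 15 minutes of defecation, and freeze coded aliquots at minus 80 °C. Prevent stool eating, which mixes treatments.

Analyze with diet and period as fixed effects and dog as random. If choosing a dose matters more, use 0, 2.5 and 5% in a replicated Latin square with three four-week periods.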